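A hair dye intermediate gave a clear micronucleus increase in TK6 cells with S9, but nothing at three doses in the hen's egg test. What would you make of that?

I'd treat the TK6 positive as unresolved. The egg negative only carries weight if the compound reached the blood and the embryo made the relevant metabolite.

Check whether the top dose reduced viability or reached the solubility limit or 100 mg per egg. If not, repeat higher. If toxicity capped day 8 dosing below 1 mg per egg, retest with a single day 9 dose and fresh range finding, as older embryos may tolerate enough to respond. Also check that the TK6 increase appeared below about 55% cytotoxicity, and whether it needed S9.

If this is an aromatic amine, both results could be real. Induced rat S9 favours oxidation with little conjugation, whereas intact tissue can detoxify, notably by N-acetylation in skin.

My next test would be a reconstructed skin micronucleus assay with 72-hour exposure. A negative there would support low concern for dermal use, though a positive Ames result would need its own follow-up, usually a skin comet assay.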